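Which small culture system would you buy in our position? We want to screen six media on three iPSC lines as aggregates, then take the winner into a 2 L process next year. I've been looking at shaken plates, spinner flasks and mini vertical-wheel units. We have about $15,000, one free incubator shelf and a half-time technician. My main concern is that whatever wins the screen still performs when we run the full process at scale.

I'd buy a CO2-resistant orbital shaker for screening, then confirm the best two media in small vessels matching your 2 L system. Eighteen combinations in triplicate fit in nine six-well plates, but would overwhelm your technician in vessels.

Allow roughly $4,000 for the shaker, $4,000 for confirmation hardware and the rest for media and consumables, subject to quotes. Choose mini vertical wheels if the 2 L will be a vertical wheel, or spinners for a stirred tank.

Start with low-attachment plates at 2 mL per well, 200,000 cells per mL with ROCK inhibitor, and about 70 to 100 rpm depending on orbit. Adapt cells to each medium first, and run one line at a time.

Rankings can shift with mixing, so choose your winner only after three passages in the vessels with all three lines, using your intended 2 L harvest method. Cells grown in some media may lyse when stirred in enzyme, which viability can miss, so compare each harvest with the total predicted from a gently dissociated pre-harvest sample.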